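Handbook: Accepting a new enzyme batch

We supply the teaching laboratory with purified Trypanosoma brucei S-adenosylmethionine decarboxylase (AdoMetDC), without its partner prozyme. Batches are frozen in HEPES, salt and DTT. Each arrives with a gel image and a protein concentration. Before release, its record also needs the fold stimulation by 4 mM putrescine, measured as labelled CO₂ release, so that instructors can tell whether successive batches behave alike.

A fold stimulation comes from two rates, each calculated from the CO₂ trapped during a short reaction. It describes the enzyme's state during those minutes. This enzyme appears to respond slowly even to millimolar putrescine, so starting reactions straight from the stock can make a good batch look poor.

1. Prepare 20–40 µM enzyme in 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. You need this much because activity without prozyme is weak.
2. Split it, adding putrescine to 4 mM in one half and matching buffer to the other. Withhold substrate so that no product forms during activation.
3. **Cap both halves and preincubate for two hours at 37°C.** This step matters most. It reportedly allows full stimulation without altering basal activity, and warming both halves keeps them comparable.
4. Start with a small volume of prewarmed labelled substrate, keeping putrescine at 4 mM in the treated half. Seal at once with the trap fitted so that no CO₂ escapes.
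5. Quench with acid within the linear range, so that counts represent a rate.
6. Subtract an enzyme-free blank and divide the treated rate by the untreated rate. If you vary substrate, compare kcat/Km, which should rise roughly 20-fold.
7. Check the timing when establishing the test, because two hours rests on limited evidence and the error from skipping it is unknown. Assay both halves briefly after 0, 30, 60, 120 and 180 minutes. For an exponential rise, fit v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is preincubation time, v₀ the starting rate and v∞ the plateau. Waiting 3/k gives 95% of the increase.
8. Confirm that the untreated rate holds steady, since a falling denominator would flatter an unstable batch. Shorten the wait if it decays.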